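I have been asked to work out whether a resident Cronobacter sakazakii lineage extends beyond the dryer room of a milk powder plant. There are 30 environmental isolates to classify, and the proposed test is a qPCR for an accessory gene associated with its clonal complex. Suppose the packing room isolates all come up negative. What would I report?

I would report them as unassigned. Within a persistent meat-plant Listeria CC9 clone, some members lack the typing target and test negative, and weak simplex signals can suggest the wrong Listeria complex. For this Cronobacter marker, I should assume neither stability nor variation, so exclusion needs a positive identification. I will accept only strong signals against a locally set cutoff, then try assays for the plant's other lineages. Whatever remains, packing room included, I will confirm to species and sequence, and I will draw the lineage's boundary after comparing those genomes with the resident's.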